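There is a transposon, a piece of mobile DNA, sitting in the HAP1 gene of standard laboratory yeast. It partly disables a regulator and raises free heme. Take your heme sensor's baseline from that strain, and perfectly healthy yeast will seem starved of heme.

The bacterium Bacillus WB800 has a relic too, an old cloning vector in its chromosome. Test it for your plasmid's backbone, and you can get a positive without having put anything in. In both organisms, the strain's history is mistaken for today's result.

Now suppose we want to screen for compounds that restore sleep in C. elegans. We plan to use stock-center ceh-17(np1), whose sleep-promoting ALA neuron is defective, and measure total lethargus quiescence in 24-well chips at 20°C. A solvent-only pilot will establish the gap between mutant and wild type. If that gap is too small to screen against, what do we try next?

Notice that we too have adopted a strain for one trait and inherited all its others. Our quiescence total is the sensor reading or the PCR band, and our relic is fln-2(ot611), which this stock carries. Here, that allele or another variant hides the sleep deficit. We would be trying to restore sleep that the background had already topped up, and might abandon a workable screen.

So genotype fln-2 in everything, including your males. Backcross to verified wild type, and confirm that you have kept np1 and lost ot611. Repeat the pilot with wild type, stock and outcrossed worms, expecting the last to sleep less. And go back to the first pilot's videos to see whether longer motion bouts lead to longer sleep bouts, because that relationship is impaired both before and after outcrossing.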